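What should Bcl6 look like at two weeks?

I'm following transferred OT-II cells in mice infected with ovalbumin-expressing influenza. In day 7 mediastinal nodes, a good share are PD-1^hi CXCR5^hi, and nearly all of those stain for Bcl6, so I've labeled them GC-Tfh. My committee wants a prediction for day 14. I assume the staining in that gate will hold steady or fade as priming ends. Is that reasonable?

Predict a large increase instead. At day 7, germinal centers are generally yet to form in this infection, and they peak about a week later. Your cells look positive because dendritic cell priming lifts Bcl6 well above naive levels. The highest expression takes further differentiation with B cells.

You can check your existing files today. Overlay Bcl6 for the high gate and the PD-1+ CXCR5+ intermediate gate. If they roughly coincide, take the GC-Tfh label off.

For day 14, keep your staining, settings and boundaries consistent, and use naive host CD4+ cells as the baseline. Report each mean fluorescence intensity (MFI), plus (high MFI − naive MFI) / (intermediate MFI − naive MFI). That should go from around 1 to considerably more. Memory precursors are unlikely to drag it down, as they mostly sit outside the high gate.

At both times, also count GC B cells and image GL7+ IgD-negative zones. You need actual germinal centers as well as above-intermediate Bcl6 to justify the name.

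Other groups' findings aren't uniform, so get the fold change from your own small pilot. Even a clear rise won't prove that the same individual cells matured.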